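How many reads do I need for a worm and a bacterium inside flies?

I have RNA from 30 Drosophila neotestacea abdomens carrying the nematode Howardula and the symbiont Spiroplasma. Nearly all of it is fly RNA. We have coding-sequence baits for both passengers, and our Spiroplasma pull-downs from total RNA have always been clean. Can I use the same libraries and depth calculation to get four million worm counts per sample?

Clean bacterial capture does not predict how the worm will behave. From total RNA, expect only 20-30% of worm-mapped reads to be countable, with much of the remainder being multimapping rRNA. Light infections fare worst. Poly(A) selection before capture brings the countable share to about half.

Split each extract, capturing Howardula from a poly(A)-selected library and Spiroplasma from a total RNA library. Share one total RNA library only if material is short.

Then use reads = desired counts / (target-mapped fraction × coding fraction). If you assume 0.5 × 0.45 with selection, you need about 18 million reads. Skipping selection can lower both terms, and 0.25 × 0.20 would mean 80 million. Add extra for duplicates.

Make sure the baits match your counting annotation, and screen them against worm and fly rRNA, though screening may not stop the carryover.

The evidence is thin and labs report mixed results, so pilot your lightest infection. Map to all three genomes together, keep multimappers so that rRNA stays visible, and recalculate from your own fractions.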